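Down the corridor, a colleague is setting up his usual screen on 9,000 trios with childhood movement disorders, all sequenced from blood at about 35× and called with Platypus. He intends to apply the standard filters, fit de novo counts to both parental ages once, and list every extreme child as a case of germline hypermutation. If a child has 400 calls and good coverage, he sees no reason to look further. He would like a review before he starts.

Plot each outlier's calls by position, and check any cluster for a drop in one parent's ratio of heterozygous to homozygous genotypes. When most of a parent's blood cells lose the transmitted allele across a region, inherited variants there pass as new despite good coverage and standard filters. In data like his, expect this to explain roughly half the extreme outliers.

Where cluster and drop coincide, the calls are probably inherited. He should exclude those trios and any poor-quality ones, refit the age model, and draw his list from the new fit.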